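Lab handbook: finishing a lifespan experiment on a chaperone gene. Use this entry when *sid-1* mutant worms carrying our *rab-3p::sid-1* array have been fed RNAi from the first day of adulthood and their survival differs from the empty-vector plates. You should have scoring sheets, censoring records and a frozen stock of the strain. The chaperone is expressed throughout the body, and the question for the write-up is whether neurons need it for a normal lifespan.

Treat the result as neuronal, intestinal or both. The *rab-3* promoter can drive gut expression from roughly adult day 5, and *rab-3p::sid-1* can allow gut RNAi. Evidence is limited to a few lines, so test ours.

1. Image a promoter reporter on days 1, 5, 10 and later, because the pattern can shift. Include age-matched nontransgenics to judge autofluorescence.
2. Feed the strain *elt-2* (gut), *bli-3* (hypodermis) and *unc-112* (muscle) RNAi beside RNAi-competent and unrescued worms, because silencing can occur without visible expression.
3. Measure fluorescent reporter silencing within and beyond neurons in aged adults. Never skip this, because developmental tests can miss late activity.
4. Repeat the assays, including lifespan, in unrescued mutants, because some gut silencing can remain. Their survival should not change, but this cannot exclude leakage from the array.
5. Target the chaperone using *nhx-2p::rde-1* rescue. A matching effect means the gut could be responsible, while no effect with verified knockdown favors neurons.

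Write "neuronal" only with lasting confinement or independent exclusion of other tissues. Otherwise write "required in transgene-expressing cells, possibly including aging intestine."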